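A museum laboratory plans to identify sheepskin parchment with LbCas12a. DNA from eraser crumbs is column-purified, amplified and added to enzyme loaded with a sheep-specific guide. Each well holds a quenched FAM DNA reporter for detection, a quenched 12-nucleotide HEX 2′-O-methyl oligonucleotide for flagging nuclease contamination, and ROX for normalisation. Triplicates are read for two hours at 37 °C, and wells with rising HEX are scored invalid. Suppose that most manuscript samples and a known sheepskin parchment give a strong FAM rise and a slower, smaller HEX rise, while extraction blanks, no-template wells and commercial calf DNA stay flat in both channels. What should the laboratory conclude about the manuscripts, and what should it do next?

The HEX rise accompanies the FAM rise, including in known sheepskin, so the validity rule may be rejecting wells precisely because they are positive. Once Cas12a recognises its target, it cuts nearby single strands indiscriminately. A 2′-O-methyl backbone should slow that cleavage, but may not prevent it over two hours. Findings on how completely it protects vary from one laboratory to another. A strong FAM signal followed by a weaker HEX signal is what such incomplete resistance would produce.

Nuclease from the parchment is less likely, since it would have to survive both column purification and amplification. The controls do not exclude it, however. Blanks and no-template wells clear the reagents, while commercial calf DNA supports the guide's specificity, but none contains anything from parchment. They lack both possible causes of cleavage and so cannot distinguish between them.

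Leakage of FAM fluorescence into the HEX channel also fits poorly, because it should give a scaled copy of the FAM curve with no difference in timing. Evaporation or drifting ROX should affect negative wells too. Cleavage by activated Cas12a is therefore the most probable explanation, although it needs a direct test before the scoring rule is overturned.

The FAM-positive manuscripts should be regarded as provisionally sheepskin, with no need for further sampling. On one plate, the laboratory should test clean synthetic sheep target and the existing parchment amplicons, each with the sheep guide and with an unrelated guide. Any extract that still raises either signal with the unrelated guide remains suspect. If the clean target reproduces the slow HEX rise and the parchment signals vanish with the unrelated guide, the identifications can be reported, and contamination should thereafter be judged in a parallel unrelated-guide well.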